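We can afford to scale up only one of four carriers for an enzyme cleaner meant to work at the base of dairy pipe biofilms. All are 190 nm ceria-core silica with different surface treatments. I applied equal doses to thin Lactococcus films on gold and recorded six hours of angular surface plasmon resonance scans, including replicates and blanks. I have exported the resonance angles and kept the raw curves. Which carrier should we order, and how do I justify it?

Return to the raw curves before ordering. Film loosening can lower the angle for about eight hours regardless of penetration, so your export could eliminate the best carrier. Scattering by particles near the gold shows earlier, as increased reflectivity at the dip minimum. Fit that minimum without rescaling, subtract its injection value, then subtract the blank's change. Shortlist the carrier with the strongest, quickest lasting increase beyond replicate noise. Avoid relying on the waveguide feature, which can disappear. Validation is limited and restructuring can mimic arrival, so confirm depth confocally before purchasing.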